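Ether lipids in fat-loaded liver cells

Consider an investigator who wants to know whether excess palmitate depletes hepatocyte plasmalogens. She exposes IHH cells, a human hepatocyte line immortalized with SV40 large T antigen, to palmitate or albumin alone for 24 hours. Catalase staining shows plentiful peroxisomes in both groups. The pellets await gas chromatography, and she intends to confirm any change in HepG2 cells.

This experiment should be moved to control skin fibroblasts, because IHH cells have little plasmalogen to lose. They lack PEX7, the receptor for proteins bearing peroxisomal targeting signal 2 (PTS2). Alkyl-DHAP synthase, phytanoyl-CoA hydroxylase and thiolase consequently remain cytosolic, and both plasmalogens and phytanic acid α-oxidation are markedly reduced. Catalase enters by the separate PTS1 route, so its staining conceals the fault. β-Oxidation also looks normal.

HepG2 cells provide no automatic confirmation. Although suitable for PTS2 imaging and α-oxidation, they have plasmalogen levels that vary between laboratories and can be very low. Both lines could thus show little response simply because both started near the floor.

The cells are qualified as follows.

1. Assay untreated IHH, HepG2 and control fibroblasts together. Express plasmalogens as C16:0 dimethylacetal divided by C16:0 fatty acid methyl ester, or as the equivalent C18:0 ratio. Retain HepG2 only if it is comparable to the fibroblasts.
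2. Stain for thiolase and catalase, ideally including known PEX7-deficient cells. Diffuse thiolase with punctate catalase marks a selective PTS2 defect, whereas two diffuse signals suggest general import failure.
3. Immunoblot thiolase and alkyl-DHAP synthase. Both are trimmed inside peroxisomes, so finding only the larger precursors indicates failed entry.
4. Measure α-oxidation and β-oxidation with labelled substrates, in pmol per hour per mg protein. An isolated hydroxylase defect also lowers α-oxidation alone, but spares thiolase import and plasmalogens.
5. Co-transfect PTS2-GFP with either PEX7 or its co-receptor PEX5L, and look for puncta after three days. Only PEX7 is expected to rescue IHH.
6. Immunoblot PEX7 and amplify every exon. Expect no detectable protein and no exon 1 product in IHH.

The evidence rests on a single IHH stock. Presume the defect until these checks clear the local culture, but do not attribute it to independently immortalized hepatocytes.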